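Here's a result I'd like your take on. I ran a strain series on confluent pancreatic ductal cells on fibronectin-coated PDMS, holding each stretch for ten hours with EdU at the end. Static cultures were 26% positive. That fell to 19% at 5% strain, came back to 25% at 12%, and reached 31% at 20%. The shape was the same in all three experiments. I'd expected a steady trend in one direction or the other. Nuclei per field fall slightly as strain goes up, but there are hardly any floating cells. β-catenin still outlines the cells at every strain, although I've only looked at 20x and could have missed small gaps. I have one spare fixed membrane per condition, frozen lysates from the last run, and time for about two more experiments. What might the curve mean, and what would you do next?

My best bet is two competing effects, with load on junctions inhibiting cycling, while larger strains drive it through focal adhesion kinase (FAK) at matrix adhesions. On that reading, 12% is where they cancel, and the inhibition is still there at 20%, but masked. This balance varies between cell types, so test it in yours. Spreading could also drive the rise through YAP or Piezo1 and ERK. Either way, three matching curves are worth believing.

The next possibility is that high strain opens small gaps and the rise is a local wound response. Third, if 5% always used the same chamber or position, the dip could reflect seeding or handling. Fewer nuclei per field needn't mean cell loss, since stretching enlarges the area.

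Start with your existing images. Check whether the density drop matches the measured area increase, then plot EdU against local density. If the conditions fall on one curve, spacing may explain everything. If 5% stays low at matched density, something else is suppressing cycling.

Blot the lysates for phospho-FAK Tyr925, phospho-YAP S127 and phospho-ERK against their totals. Masking predicts more phospho-FAK at 12% and 20%, which is possible even in cells with few visible focal adhesions.

Cut the spare membranes in half. Stain one half for YAP and F-actin, and the other for E-cadherin and vinculin, then image at 60x. More junctional vinculin and less nuclear YAP at 5% would support junctional inhibition. At 20%, widespread nuclear YAP in an intact sheet favours matrix signalling or spreading, whereas nuclear YAP or EdU clustered around holes favours wounding. Gaps may have closed if you released the stretch before fixing.

For the first experiment, repeat the series with positions shuffled, with vehicle or the FAK inhibitor PF-573228 from two hours before stretch until fixation, static chambers included. Start at 10 µM, checking that it blocks the phospho-FAK rise while cells stay attached and cycling. Fix while stretched. If 12% and 20% now fall below their own static control, that supports masking.

If so, use the last experiment to compare 0%, 5% and 20% with control or α-catenin knockdown, all under the inhibitor so FAK can't hide the effect. An E-cadherin blocking antibody titrated to preserve the sheet, with IgG as the control, is an alternative. Losing the drop relative to that group's own static control would implicate junctions.

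If the rise survives FAK inhibition, test junctions at 5% and tackle the rise with YAP/TAZ knockdown if the sheet is intact, or a slower ramp if it tears. If the stains are uninformative too, run 6, 10 and 24 hours instead, since one time point can make different response timings look like opposite effects.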